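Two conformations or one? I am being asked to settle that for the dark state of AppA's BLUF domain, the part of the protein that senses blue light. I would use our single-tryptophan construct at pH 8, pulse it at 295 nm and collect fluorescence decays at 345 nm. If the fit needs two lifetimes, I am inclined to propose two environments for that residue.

I should measure a tryptophan-free version first, matching concentration, pH and settings. This domain emits substantially at 345 nm without tryptophan, possibly through ionized tyrosine, so a second lifetime could belong to another emitter. My buffer blank would miss it.

If appreciable background survives repurification, I will put 7-azatryptophan at the site. Excited at 310 nm, the labelled domain gives a clear 380 nm band and the unlabelled domain gives none. After checking photoactivity and running unlabelled controls at both 310 and 321 nm, I will collect the label's decays using 321 nm excitation.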